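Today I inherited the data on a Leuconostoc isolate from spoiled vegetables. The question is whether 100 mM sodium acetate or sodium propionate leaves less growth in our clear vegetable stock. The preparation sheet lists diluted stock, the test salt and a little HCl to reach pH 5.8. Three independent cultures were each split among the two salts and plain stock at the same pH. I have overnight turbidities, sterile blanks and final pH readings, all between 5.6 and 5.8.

I should compare each salt directly with the plain stock inoculated from the same culture, after subtracting the matching blanks. That gives me three relative turbidities for acetate and three for propionate.

Is there any reason to distrust those ratios? I would hesitate if the pH had been held with a heavy dose of phosphate or another buffer. A buffer can leave the control untouched while greatly changing an acid's effect, and then I would need each acid at several buffer levels, including none. But the sheet shows that nobody added any. These tubes already represent the condition without added buffer, and pH stayed within 0.2 units, so I have no reason to introduce one.

The ordinary analysis will do. I'll fit blank-corrected turbidity against treatment with culture as a block, look at the residuals, and estimate the difference between acetate and propionate with its confidence interval. I'll plot the individual ratios too. My conclusion will say which salt, if either, leaves less overnight growth of this isolate in this stock at pH 5.8.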